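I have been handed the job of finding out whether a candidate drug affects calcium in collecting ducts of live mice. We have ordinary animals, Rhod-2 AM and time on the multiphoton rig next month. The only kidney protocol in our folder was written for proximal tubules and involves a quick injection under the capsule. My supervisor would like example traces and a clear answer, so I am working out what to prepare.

I need to borrow a micromanipulator. Our usual injection would leave the ducts practically empty of dye, and I could mistake their silence for drug failure. Sulfinpyrazone would not save it. Instead, I will micropuncture distal tubules or the tissue beside them, infuse slowly, and check after half an hour that the ducts themselves outshine uninjected ones and still carry fluid.

I must also resist picking an impressive trace, since roughly threefold peaks can occur naturally. I will record equally long stretches before and after dosing and compare the changes with those in vehicle-treated mice.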